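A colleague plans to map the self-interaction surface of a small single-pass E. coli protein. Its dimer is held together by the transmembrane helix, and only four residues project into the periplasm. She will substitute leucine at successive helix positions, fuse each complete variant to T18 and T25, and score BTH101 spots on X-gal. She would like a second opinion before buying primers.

The design is appropriate. Full-length fusions deserve a second look when a protein associates through a periplasmic domain. E. coli MreC is the established example: certain mutants remain strongly positive with the anchor attached and lose signal when the domain is expressed by itself in the cytoplasm. For that protein, candidates are best picked without the anchor.

Her protein dimerizes through the helix, and its four periplasmic residues do not make up a domain that could be tested separately. Deleting the anchor would remove the interface together with every position she wants to study.

She should attach the reporter fragments to the cytoplasmic end, carry each substitution in both partners, and spot the co-transformants on selective LB with 40 µg/mL X-gal and 100 µM IPTG. Wild-type and empty-vector pairs belong on the same plate, which goes to 30°C overnight. As in any mutant scan, a blot of the pale variants will show whether protein is missing.

She can buy the primers and proceed with full-length fusions.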